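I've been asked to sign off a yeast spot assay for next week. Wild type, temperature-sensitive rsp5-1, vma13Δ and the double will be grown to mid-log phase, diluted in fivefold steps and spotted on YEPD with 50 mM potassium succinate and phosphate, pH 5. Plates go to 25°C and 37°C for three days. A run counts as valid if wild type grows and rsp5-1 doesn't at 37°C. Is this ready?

The acceptance rule rests on a negative control whose reputation was earned on different plates. Being unable to grow when hot is a response to the entire culture condition, and an ingredient added for some other purpose can change it. A control can then "fail" with nothing wrong.

We add buffer for the sake of the V-ATPase deletion, but use rsp5-1 as our thermometer. If it grows, the rule makes us reject the run, and we might turn up a perfectly good incubator.

And it will grow. I couldn't have deduced this from its being a ubiquitin ligase mutant, and the cause is unexplained, but pH 5 YEPD suppresses rsp5-1 at 37°C. The very poor growth belongs to the double. That helps us, since a dead single would conceal any further defect.

So the rule needs rewriting. I'll add rsp5-1 and wild type on unbuffered YEPD at both temperatures, and require the mutant to fail there at 37°C. All four genotypes stay together on the buffered plates, where I'll ask whether the double's relative fitness is below the two singles' multiplied together.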